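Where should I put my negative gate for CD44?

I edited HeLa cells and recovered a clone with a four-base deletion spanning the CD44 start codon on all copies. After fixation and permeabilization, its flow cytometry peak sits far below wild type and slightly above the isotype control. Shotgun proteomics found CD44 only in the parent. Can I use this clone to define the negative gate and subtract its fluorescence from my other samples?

Run an independent null through the cytometer beside your clone and wild type before setting that gate. Ideally, delete the whole gene, then confirm that the locus is as intended and the transcript has disappeared.

Losing the start codon can leave a usable message, probably translated from an in-frame ATG further along. Shotgun proteomics can miss the reduced output entirely. If your small shift is CD44, gating on it would classify weakly positive cells as negative, and subtracting it would lower every measurement. An isotype control cannot settle this, because it doesn't reproduce your antibody's particular off-target binding.

Stain all three lines in one session, keep detector settings fixed and events on scale, and take mean fluorescence in linear units. The fraction remaining is (clone − null)/(wild type − null). If clone and null are indistinguishable across replicates, your proposed gate is fine. Otherwise, gate on the null.

Leakage of up to roughly 10% is plausible, though the evidence is narrow and genes will differ. Meanwhile, subtract only independently measured background and report the remainder as possible residual CD44.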